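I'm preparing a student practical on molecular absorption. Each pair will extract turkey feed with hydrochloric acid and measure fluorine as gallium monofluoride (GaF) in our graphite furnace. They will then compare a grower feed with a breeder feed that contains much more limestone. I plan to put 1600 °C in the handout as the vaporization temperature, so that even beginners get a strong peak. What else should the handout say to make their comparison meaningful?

Change that setting to about 1300 °C. The GaF signal peaks near 1200 °C, so 1600 °C gives your students more interference without a stronger peak. In simple 0.1 mg/L fluoride solutions, 200 mg/L calcium is practically harmless at 1300 °C but costs about a fifth of the recovery at 1600 °C. Separately, phosphate at 400 mg/L phosphorus raises results by about a fifth at the lower setting and half at the higher. The net effect in a feed extract at 1600 °C isn't established, so these figures are no basis for a correction.

Someone is bound to ask why heat makes calcium troublesome. Calcium probably atomizes and captures fluorine as CaF, although it might act on the modifiers instead. You would choose the same temperature under either explanation.

Cooling leaves some phosphate bias, and hydrochloric acid still suppresses the signal. Have students inspect the spectrum around 211.248 nm for phosphate structure, since spiking cannot correct an overlap. For the remaining sensitivity changes, have every pair dilute toward 0.1 mg/L fluoride and calibrate by standard addition at 1300 °C.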